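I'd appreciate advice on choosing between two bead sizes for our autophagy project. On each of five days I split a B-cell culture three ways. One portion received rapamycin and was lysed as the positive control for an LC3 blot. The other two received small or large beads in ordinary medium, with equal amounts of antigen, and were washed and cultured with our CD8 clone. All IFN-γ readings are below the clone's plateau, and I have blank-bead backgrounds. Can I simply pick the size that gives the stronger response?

You can compare them directly. Extra controls become necessary when the presenting cells in the coculture have been exposed to rapamycin. That can depress IFN-γ despite washing, even when the antigen needs no processing, and the drug's effect on beads must then be judged against its effect on minimal peptide. Your rapamycin-treated portion ended up on a gel. The cells that met the clone were untreated, so this concern does not apply.

First, subtract the appropriate blank-bead background and average the replicate wells for each size on each day.

Next, calculate ln(response to small beads / response to large beads) for each day. Pairing in this way allows for daily variation in the clone's responsiveness.

Finally, take the mean of the five values. Its 95% confidence interval is the mean ± 2.78 × SD/√5. Exponentiate to express the result as a fold difference.

If that interval excludes one, choose the stronger size. If it is narrow and includes one, choose on cost or handling. If it is wide, you do not yet have enough precision to rank them.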